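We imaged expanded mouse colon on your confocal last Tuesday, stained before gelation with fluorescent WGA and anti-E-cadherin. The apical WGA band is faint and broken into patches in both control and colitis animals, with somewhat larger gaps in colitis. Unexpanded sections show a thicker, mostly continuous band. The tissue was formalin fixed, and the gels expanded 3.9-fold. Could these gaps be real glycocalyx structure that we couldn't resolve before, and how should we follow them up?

Possibly, but label loss is more likely, since both groups are faint and patchy. Standard anchoring needs amines, and WGA has few lysines, so it can wash out while antibodies stay. Digestion can also release mucins. Formalin preserves mucus poorly, and inflamed tissue may lose more.

WGA loss varies between labs, so image the same field before gelation, after digestion and after expansion, then blur the expanded image to the original resolution. New gaps with intact E-cadherin suggest label loss, whereas breaks in both suggest tearing.

For loss, try biotinylated WGA, then acrylamide-modified streptavidin, which joins the gel and holds the pattern. Anchor overnight with fresh AcX, gel, digest, wash and add a biotin-coupled fluorophore. Include a no-WGA control for endogenous biotin, and shorten digestion if dim. Alternatively, use heat denaturation and apply WGA afterward. For tearing, digest longer.

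Before interpreting the colitis difference, score it blind per animal and confirm it without expansion, using Carnoy-fixed tissue with MUC2 staining for mucus or electron microscopy for glycocalyx.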